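A mutant viral RNA gives a normal replication signal, and a hurried reader decides that the mutation is harmless. Yet wild-type copies, probably arising by reversion, can take over within days and supply that signal. In any replicating population, apparent success may belong to something other than what was put in.

Exercise.

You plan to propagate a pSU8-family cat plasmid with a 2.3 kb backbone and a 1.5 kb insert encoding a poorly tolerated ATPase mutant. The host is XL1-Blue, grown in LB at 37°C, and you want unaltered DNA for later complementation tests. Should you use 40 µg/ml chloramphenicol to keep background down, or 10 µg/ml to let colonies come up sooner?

Solution. Either option multiplies a design that puts its carriers at a disadvantage. The harder they struggle, the greater the reward for a variant that finds relief. The ATPase plasmid is the counterpart of the impaired RNA, and growth on antibiotic is the reassuring signal. Firm selection could thus deliver a vigorous culture of the wrong plasmid.

What changes cannot be deduced from the viral case, since here the mutation stays put. Chloramphenicol can select for the host's IS10 element inserted about 50 bp before the cat start codon, probably driving stronger resistance. This happens even at 25 µg/ml.

Choose 10 µg/ml for plates and broth from the outset, provided that it prevents growth of untransformed XL1-Blue. Evidence on dose is limited and protection is incomplete, so digest the final DNA too. Keep preparations with the 1.5 kb insert and 2.3 kb backbone, and discard any with a 3.6 kb backbone.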